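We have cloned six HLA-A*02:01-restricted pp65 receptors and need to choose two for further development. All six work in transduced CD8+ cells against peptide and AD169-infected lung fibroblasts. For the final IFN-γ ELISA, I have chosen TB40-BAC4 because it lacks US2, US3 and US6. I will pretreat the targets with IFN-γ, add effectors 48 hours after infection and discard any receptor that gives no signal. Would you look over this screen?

A blank plate could lead you to discard six useful receptors when the targets were barely displaying their epitope. Your virus retains US11, which appears sufficient to suppress HLA-A*02:01 presentation of pp65 at 48 hours, even after pretreatment. Success against AD169 probably reflects its unusually generous pp65 supply.

Establish a usable assay first. With one virus stock, compare adding effectors at infection, at 24 hours and at 48 hours, then vary dose and receptor separately. Engineered cells present from infection can release clear IFN-γ within one or two days, and higher avidity helps. Reports from different labs conflict, however, so check that early addition works for you.

Keep uninfected, peptide-loaded and AD169 controls, and read the late-addition TB40-BAC4 supernatants neat. Use fibroblasts that also carry HLA-C*07:02, and include an IE-1 clone restricted by that largely US11-resistant allotype.

Score each receptor as (infected − uninfected) / (peptide-loaded − uninfected). Scores near zero with positive peptide and HLA-C controls suggest poor presentation. Rank receptors only under conditions that give measurable recognition.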